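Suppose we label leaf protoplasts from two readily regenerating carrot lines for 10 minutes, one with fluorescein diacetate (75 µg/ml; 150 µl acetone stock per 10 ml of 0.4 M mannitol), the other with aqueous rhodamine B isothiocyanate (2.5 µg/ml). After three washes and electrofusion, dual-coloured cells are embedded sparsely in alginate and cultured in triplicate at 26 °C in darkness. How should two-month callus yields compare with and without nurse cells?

I first wonder whether labelling could leave these protoplasts unable to divide. The fluorescein diacetate treatment brings 1.5% acetone, and rhodamine isothiocyanate reacts with proteins, so some stress is possible. However, exposure lasts only ten minutes, the rhodamine is dilute, three washes follow, and dark culture limits further photodamage. Both groups receive the same treatment, so injury would have to prevent nearly all division to erase the comparison. That seems unlikely in readily regenerating lines.

Sparse plating looks more important. Isolated protoplasts lose metabolites and secreted growth factors to the medium and often stall below a critical density. Nurse cells replenish these, and alginate lets them diffuse in. Could escaped nurse cells be counted as extra callus? They could if mixed with the selected cells, but physical separation and scoring only embedded colonies should make that minor.

I expect clearly more callus per embedded cell after two months with nurse cells. Without them, some cells should rebuild walls and perhaps divide a few times, but few or none are likely to form sustained callus.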